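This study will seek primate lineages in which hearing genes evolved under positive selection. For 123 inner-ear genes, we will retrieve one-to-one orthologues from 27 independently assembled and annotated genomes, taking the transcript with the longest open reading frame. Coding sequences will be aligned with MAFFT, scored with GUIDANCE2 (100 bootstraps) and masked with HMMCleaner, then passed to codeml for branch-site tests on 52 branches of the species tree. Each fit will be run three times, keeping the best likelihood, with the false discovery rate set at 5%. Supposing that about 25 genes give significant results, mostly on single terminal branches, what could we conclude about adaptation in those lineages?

The branch-site test asks whether some codons on one branch have accumulated amino acid changes faster than neutral evolution allows. Primate branches are short, so a handful of changes can decide the result. Any error confined to one genome will be assigned to its terminal branch, which is where most of our signals would lie.

Independent annotations can yield longest transcripts with different exons, causing unrelated sequence to be aligned. GUIDANCE2 can miss such stretches if they align consistently, but HMMCleaner targets segments that fit the rest of the alignment poorly and should remove most long ones. It is much less able to remove a few wrong codons at an exon boundary or isolated base errors. Neither tool deals with single mutations that change adjacent bases, which codeml treats as successive substitutions and can mistake for selection.

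These leftovers need only be rare to matter. We will examine up to 3,321 sequences, so a misleading patch in fewer than 1% of them could account for all 25 genes. Repeating the fits guards against poor optimisation, but each run sees the same sequences. The false discovery rate will not protect us either, because faulty sequence can depart strongly from the null model.

For each hit, we will therefore locate the codons driving the signal, confirm that they lie in homologous exons, and check them against raw reads or a second assembly. We will then refit with matched isoforms and a model allowing multinucleotide changes. Verified substitutions at several separate codons would support selection, while a signal that vanishes on correcting one short patch would be discarded.

Until then, the 25 genes are candidates, of which a substantial share may be artefacts. Only those surviving these checks will count as evidence of positive selection in their lineages.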